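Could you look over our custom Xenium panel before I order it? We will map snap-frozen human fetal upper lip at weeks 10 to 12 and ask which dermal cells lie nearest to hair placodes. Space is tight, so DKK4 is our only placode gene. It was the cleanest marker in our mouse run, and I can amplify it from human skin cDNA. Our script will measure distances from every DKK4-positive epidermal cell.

Your script would probably have almost nothing real to measure from. Human fetal placodes express several WNT targets, but DKK4 is essentially undetectable in tissue that has never been cultured. Amplification from cDNA needs so few molecules that it cannot tell you whether imaging will work.

Make room for EDAR, FGF20 and SHH, and define placodes by their clustered epidermal expression. This is the change that matters most. Before ordering, inspect raw counts and the fraction of positive placode cells in human expression data for every gene borrowed from mouse.

The evidence on DKK4 is still slim, so keep it as a test gene if you want your own answer. In that case, incubate fresh human skin for about 20 hours with 250 ng/mL WNT3A and 500 ng/mL RSPO2, and mount it beside a vehicle explant and your native sections. Vehicle should give a little signal and stimulation considerably more. Keep both out of the distance analysis.

With successful induction, you can call empty native placodes below detection for DKK4. Without it, check the probes and ligands before interpreting them.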